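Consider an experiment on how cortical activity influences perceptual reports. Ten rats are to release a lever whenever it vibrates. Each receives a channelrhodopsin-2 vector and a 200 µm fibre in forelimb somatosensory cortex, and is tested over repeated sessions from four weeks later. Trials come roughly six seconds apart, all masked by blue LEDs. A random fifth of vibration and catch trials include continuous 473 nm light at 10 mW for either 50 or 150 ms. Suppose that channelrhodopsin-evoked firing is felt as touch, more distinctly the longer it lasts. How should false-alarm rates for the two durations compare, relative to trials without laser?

If evoked firing feels like touch, I expect a rat on a laser catch trial to sometimes release a lever that never vibrated. Suppose I got that pattern, with the masking apparently working, and still drew the wrong conclusion. What could the mask have missed?

Heating comes to mind, because it also grows with pulse length and needs no opsin. But 10 mW delivers only 0.5 or 1.5 mJ per pulse, which I would roughly estimate warms tissue near the tip by a few tenths of a degree at most. Laser trials come about every 30 seconds, so average power is around 0.03 mW and heat cannot build up. To rival direct channelrhodopsin drive, I would want warming nearer a degree or more, as sustained illumination can produce. That is unlikely here.

I also wonder whether the longer pulse really gives longer firing, since channelrhodopsin desensitizes and cortex recruits inhibition. Firing should fall from its initial peak, but a plateau photocurrent remains, and there is ample recovery time between pulses. The extra 100 ms would have to add almost no spikes to erase the difference. More likely it adds fewer than proportionally.

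So I expect false alarms to be most frequent with 150 ms light, intermediate with 50 ms, and least frequent without laser. The longer pulse more often pushes the sensation past the rat's criterion for reporting vibration, although its effect need not be three times as large.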